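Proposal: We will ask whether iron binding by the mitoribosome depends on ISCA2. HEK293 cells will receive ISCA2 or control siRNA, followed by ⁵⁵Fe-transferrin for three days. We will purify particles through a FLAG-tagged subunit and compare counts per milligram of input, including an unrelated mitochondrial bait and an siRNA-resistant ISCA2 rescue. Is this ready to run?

Review: Off-target silencing is the obvious worry, but the rescue covers it. More interestingly, the treated cells must supply their own label, and a treatment that alters signal delivery can distort the measurement. Oxidants, for instance, can make bacterial promoter induction read low, probably by harming the reporter enzyme.

Here that would require disturbed iron handling. Depleting a core factor such as ISCU2 overloads mitochondria and can raise counts despite a real cluster, probably through aggregates. Laboratories differ on this, so such designs need checking, and depleting the ligating subunits tests specificity better.

ISCA2, however, acts late, and its depletion avoids the overload. Run the plan as written, reading a rescued drop as dependence on ISCA2, without assigning a cluster type.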